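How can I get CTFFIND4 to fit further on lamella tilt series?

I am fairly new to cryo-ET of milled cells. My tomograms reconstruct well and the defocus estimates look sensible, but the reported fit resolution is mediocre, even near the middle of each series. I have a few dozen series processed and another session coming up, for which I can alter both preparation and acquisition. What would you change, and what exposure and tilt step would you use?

Try thinner lamellae first. Most people reach for more dose per image, but from roughly 1 to 9 e⁻/Å² that makes the program more confident without appreciably extending the fit on untilted images. How far the fit reaches follows local thickness. A plausible explanation is that the top and bottom of the slab lie at different defocus values, so their outer rings wash each other out at any exposure.

You can find your target from the data you already have.

1. In every series, find the image at zero tilt relative to the lamella. Because of the milling angle, this is usually not stage zero.
2. Write down its score and its fit resolution as separate quantities.
3. Measure the slab thickness at that position in the tomogram.
4. Plot fit resolution against thickness and read off where it reaches the value you need.
5. Mill to that thickness or collect on thinner regions. Staying under about 180 nm is a sensible start for averaging, but it is not a known CTF cutoff.
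6. Confirm that the new lamellae really are thinner and that their fits reach a smaller value in ångströms. A higher score does not demonstrate this. If you also changed dose, compare regions of similar thickness.

Pick the tilt step for alignment and averaging. Over ±60°, you record n = 120/step + 1 images, each receiving the total dose divided by n. I would use 3° with 120–130 e⁻/Å² total. Finer steps help patch tracking, whereas per-particle refinement seems to like more dose per image, and ribosome template matching suffers at 5° and above.

The thickness link is correlational and rests on one cell type at 300 kV with an energy filter, so let your own plot set your expectations. Dose may still matter at high tilts, below 1 e⁻/Å² or for thin purified specimens.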